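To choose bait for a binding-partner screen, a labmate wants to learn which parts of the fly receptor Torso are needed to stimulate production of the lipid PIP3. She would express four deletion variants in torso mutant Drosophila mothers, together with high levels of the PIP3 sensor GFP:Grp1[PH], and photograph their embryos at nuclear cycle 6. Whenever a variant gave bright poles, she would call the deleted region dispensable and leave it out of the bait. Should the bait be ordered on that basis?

Early Drosophila embryos that strongly express this sensor have bright poles even with no maternal Torso. A dead variant could therefore pass her test, and she would discard the very region she needs.

She should first photograph true wild type and mutants without any variant, side-on at her chosen stage and with matched settings. If her mutant poles lose their enrichment, the plan stands.

If they keep it, she should measure the later posterior buds, the future germ cells. Their membrane-to-cytoplasm sensor ratio is lower in torso mutants at cycle 10 metaphase, although it is indistinguishable from wild type 150 seconds earlier. She needs to add a histone marker, mount embryos posterior down, take stacks every 30 seconds and align them on that metaphase. She can then divide mean membrane by mean cytoplasmic intensity in the raw images, excluding nuclei, and average the buds within each embryo.

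Partly active variants might differ in timing, so a short pilot comes first. The bait should include the regions whose deletion prevents recovery of the wild-type ratio.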